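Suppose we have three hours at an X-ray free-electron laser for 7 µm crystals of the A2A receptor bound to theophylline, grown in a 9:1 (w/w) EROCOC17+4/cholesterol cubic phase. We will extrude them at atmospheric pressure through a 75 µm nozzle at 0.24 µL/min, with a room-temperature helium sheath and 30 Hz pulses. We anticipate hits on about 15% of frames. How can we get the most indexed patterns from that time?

An indexed pattern arises when a pulse meets the stream, strikes a crystal and produces spots that can be assigned to a lattice. Therefore:

indexed patterns = pulse rate × time × hit fraction × share of hits indexed.

With rate and time fixed, we must maximize the product of the last two terms. Injector temperature moves both. Going from the customary 20 °C to 4 °C lowers the share indexed, but raises hits so much that the product nearly doubles. Judging by the share alone would select the wrong temperature.

The cold stream is wider and breaks off less often. Its longer beam path probably contributes, though much of the gain may come from staying in the beam, where lumps could be struck repeatedly.

Is cooling sure to work? No. The gain is established for these crystals, this matrix and these settings, but not beyond them, and even here you should budget for only about a third more reflection measurements. Insulate the injector and collect at 4 °C, returning to 20 °C if sharp lipid rings appear.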